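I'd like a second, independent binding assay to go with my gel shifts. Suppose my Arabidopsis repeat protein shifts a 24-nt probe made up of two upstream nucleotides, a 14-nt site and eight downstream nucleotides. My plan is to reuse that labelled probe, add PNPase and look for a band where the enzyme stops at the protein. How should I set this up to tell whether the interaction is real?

Make a second probe that ends 0–1 nt after the site. A short site with a tail can shift well yet be digested by PNPase, so your current probe could wrongly contradict the gel shift. Labs have had mixed results here, so digest both probes in parallel.

Score intact RNA against protein without PNPase, and require complete digestion in BSA and nonbinding RNA controls. If both probes disappear, don't discard the interaction; try less enzyme. Keep the original if it survives or gives a protein-dependent fragment. If only the shorter probe survives, use that one.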